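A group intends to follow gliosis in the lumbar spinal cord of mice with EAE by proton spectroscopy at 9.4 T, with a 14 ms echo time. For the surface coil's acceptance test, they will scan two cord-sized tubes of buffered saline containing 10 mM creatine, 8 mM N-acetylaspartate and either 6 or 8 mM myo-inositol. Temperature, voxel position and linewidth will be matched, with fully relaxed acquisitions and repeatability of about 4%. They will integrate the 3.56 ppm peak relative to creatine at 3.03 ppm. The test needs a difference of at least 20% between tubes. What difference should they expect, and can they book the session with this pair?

The myo-inositol weighed into each tube is stable and freely soluble at these concentrations, with no cells or enzymes to consume it. Its signal near 3.56 ppm comes from four coupled protons, which form multiplets around 3.52 and 3.61 ppm at this field. Some intensity is lost through coupling evolution and transverse relaxation during the 14 ms echo time, but the same fraction is lost in both tubes. Full relaxation removes saturation differences, and matched linewidths mean that a fixed integration window captures the same share of each signal.

The difference would shrink if something else contributed a constant area to that window. In spinal cord, glycine, macromolecules and neighboring metabolites can do so, but these tubes contain none of them. Creatine resonates at 3.03 and about 3.92 ppm, and N-acetylaspartate near 2.0, 2.5 to 2.7 and 4.4 ppm, all clear of the window. Ordinary phosphate-buffered saline adds no peak there either. In the denominator, creatine converts to creatinine only slowly near neutral pH and would do so equally in both tubes. The surface coil's uneven sensitivity is handled by the matched voxel position and by taking a ratio within each spectrum.

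The measured ratio should therefore scale with concentration, making the 8 mM tube about 33% higher than the 6 mM tube. Expressed relative to the higher tube, the difference is 25%, which also exceeds the requirement. If the 4% repeatability is the standard deviation of each measurement, the comparison carries about 6% relative uncertainty, or 7 to 8 percentage points on the expected 33% increase. The threshold lies nearly two standard deviations below that expectation, so a chance failure on a single pair of scans is possible but should occur only a few percent of the time. How much gliosis changes the signal in living mice is a separate matter that this acceptance test does not need to settle.

They should expect an increase of about 33% from the lower tube to the higher and can book the session with this pair.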